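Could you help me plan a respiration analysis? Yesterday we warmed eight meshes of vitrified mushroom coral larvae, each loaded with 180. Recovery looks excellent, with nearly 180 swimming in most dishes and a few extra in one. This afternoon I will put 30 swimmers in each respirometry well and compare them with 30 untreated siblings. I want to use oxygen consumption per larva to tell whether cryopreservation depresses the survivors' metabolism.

Those extra swimmers suggest breakage. Vitrified larvae can apparently crack into convincing miniature larvae, so your 30 may hold far less tissue, mimicking depressed metabolism while inflating recovery.

Select only well-formed, forward-moving swimmers. Before the run, photograph about 100 from across all dishes and 100 siblings with a scale. Compute volume as (π/6) × length² × width and compare medians. If the warmed ones are markedly smaller, stop treating each as one surviving larva. Compare oxygen use per total body volume in each well, and report recovery as swimmer yield with the volume ratio.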